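A rubber hand, brushed in time with a visible real one, can feel like part of the body. Substituting a wrong-sided hand weakens that ownership, yet touch is still felt on both. Averaging the two ratings can hide the change.

Similarly, in cells with defective fat breakdown, palmitate restores tracer incorporation into one class of ether lipids but not another, for unsettled reasons. Their sum understates the rescue. In both cases an unresponsive component muffles a responsive one.

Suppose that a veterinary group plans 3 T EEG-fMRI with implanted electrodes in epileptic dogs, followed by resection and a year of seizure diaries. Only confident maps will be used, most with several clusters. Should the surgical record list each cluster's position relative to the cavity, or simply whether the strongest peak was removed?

The shorter record merges dogs with no activation removed and dogs that lose a secondary cluster. The former, like ownership or the rescued lipid, may carry the effect. Human patients of the latter kind often do well, possibly because electrode artefact weakens the crucial activation. Merging would blunt the prediction of failure and write off some dogs wrongly.

Record every cluster, and predict poor outcome only when none is resected. Compare those dogs with dogs whose peak is removed. Unlike touch ratings, the partial cases have no dependable expected result, so call them indeterminate. Human findings are mixed and the extension to dogs is conjecture, so check each category's outcomes before combining any.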